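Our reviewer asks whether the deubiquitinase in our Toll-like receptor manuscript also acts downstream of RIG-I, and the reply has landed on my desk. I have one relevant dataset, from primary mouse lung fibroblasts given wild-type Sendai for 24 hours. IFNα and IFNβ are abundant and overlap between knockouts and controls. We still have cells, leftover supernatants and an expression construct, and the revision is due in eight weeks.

I'm tempted to answer no, but all I can defend is unchanged secretion under that one condition. Wild-type Sendai can leave interferon looking normal when a supporting component is missing. The precedent is narrow, just TRAF6 in mouse fibroblasts with few repeats, so I can't guess the odds for our enzyme.

Most of my time should go to different stimuli. I'll request established C- and V-deficient strains today and match their dose and timing to the wild type. Newcastle disease virus and transfected in vitro-transcribed dsRNA will give me independent ways into RIG-I.

I also need wider readouts. The leftovers go on an IL-6 plate tomorrow, with NF-κB DNA binding to follow if it is low. Next to IRF3 dimers, I'll track IRF7 through non-α4 IFNα transcripts and secreted protein, starting early because the transcript gap may flip by 24 hours.

Any defect gets a rescue with our construct under the same stimulus, and a check of viral control. I'll write “dispensable in lung fibroblasts” only if every stimulus and branch agrees.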